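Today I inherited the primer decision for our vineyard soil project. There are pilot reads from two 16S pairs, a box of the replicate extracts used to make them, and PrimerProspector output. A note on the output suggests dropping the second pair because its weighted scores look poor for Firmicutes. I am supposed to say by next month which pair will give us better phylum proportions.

These reads reflect each group's starting copies and how well it amplified relative to everything else. Firmicutes could therefore score badly and still be overrepresented. I'll take the boxed extracts and measure total bacteria, Firmicutes and the dominant phyla by qPCR. For each pair, I'll divide every group's proportion of reads by its proportion of copies, looking for ratios above or below one by more than replicate noise. I'll also count mismatches without weighting. That might mirror sequencing better, but the evidence is thin, so I'll see which scoring fits my ratios.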